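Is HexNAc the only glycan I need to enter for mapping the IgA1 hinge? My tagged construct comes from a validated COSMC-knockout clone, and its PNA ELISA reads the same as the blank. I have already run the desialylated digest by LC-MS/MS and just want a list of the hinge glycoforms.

No. Enter both HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) as variable on serine and threonine, allowing any combination across all sites. Your clone lacks the chaperone but keeps the synthase gene, so traces of core 1 may survive that PNA misses and MS can see. Searching HexNAc alone would conceal them.

Experience varies between groups, so check your own hits for m/z 366.140 and a mass 162.0528 Da above the all-Tn peptide. Should you require a hinge without core 1, disrupt the synthase, C1GALT1, and confirm by MS.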